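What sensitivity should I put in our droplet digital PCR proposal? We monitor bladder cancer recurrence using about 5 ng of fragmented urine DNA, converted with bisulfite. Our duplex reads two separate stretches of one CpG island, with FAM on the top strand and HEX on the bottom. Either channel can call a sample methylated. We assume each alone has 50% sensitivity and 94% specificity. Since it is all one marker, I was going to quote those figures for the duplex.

I would forecast about 68% sensitivity and 90% specificity. Your figures assume both channels flag the same patients, but they count different molecules. Fragmentation unlinks the two stretches, and each converted strand is its own template. With few tumor copies, a well can easily contain one target and lack the other. Partitioning into droplets cannot supply a molecule that was never loaded.

For positive rates a and b, first calculate the independence value, U = a + b − ab. Then use M + k(U − M), where M is the higher rate and k starts near 0.7 to allow for shared shedding. For recurrences, U is 0.75 and the forecast is 0.675. For recurrence-free patients, two 6% false-positive rates combine to about 10%.

Label these figures provisional, since that k comes from sparse prostate data and your pair could be anywhere from largely redundant to independent. Pilot the duplex on patient urine, because cell line DNA will not mimic its fragmentation. From the either-channel rate C, estimate k = (C − M)/(U − M), and bootstrap patients for an interval.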